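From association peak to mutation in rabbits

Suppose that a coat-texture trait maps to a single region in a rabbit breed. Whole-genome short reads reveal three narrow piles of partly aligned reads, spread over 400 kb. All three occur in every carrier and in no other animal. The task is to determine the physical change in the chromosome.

Joining the piles could invent a rearrangement. Reads from sequence the reference lacks can align partly to a repeat at an unaltered site, producing equally sharp, carrier-specific clipping. Amplify across each of the three sites in homozygotes of both types, allowing for unexpectedly large products, and sequence these with long reads. Add any recovered allele to the reference where its flanks match, then realign all the rabbits. Accept it as the full explanation only if all three piles disappear. If one persists, look for an assembly mistake or another variant.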